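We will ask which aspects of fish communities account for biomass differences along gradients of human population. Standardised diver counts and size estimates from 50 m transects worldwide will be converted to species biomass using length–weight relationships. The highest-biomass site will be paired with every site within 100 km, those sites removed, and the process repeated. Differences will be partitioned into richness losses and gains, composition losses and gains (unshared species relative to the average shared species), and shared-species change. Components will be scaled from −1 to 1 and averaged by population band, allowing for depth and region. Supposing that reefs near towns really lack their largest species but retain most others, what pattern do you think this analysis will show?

This kind of partition grew out of work on plant plots, where organisms stay put and an unrecorded species is really absent. Fish move, and transects miss many, so I wonder whether choosing the heaviest site simply rewards a lucky encounter with sharks or a school. That would make composition losses negative even among identical reefs, perhaps substantially. To create a population gradient, though, the luck would have to strengthen near towns, whereas the same selection operates in every band. I expect mainly an offset, which reshuffling transects among neighbouring sites could estimate.

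I also wonder whether references near towns are themselves depleted. That would shrink the contrast, but erasing it would require large species to be missing throughout most 100 km neighbourhoods, and picking the heaviest site favours any remaining refuge.

So I expect the composition-loss component to become more negative as population rises, because the missing species carry much more biomass than the average shared species. Richness loss should be negative but change much less, since few additional species disappear. Both gain terms should stay small, and shared-species change should steepen only if surviving species also become smaller or scarcer. The trend in composition loss across bands will be the signature of the missing large fish.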